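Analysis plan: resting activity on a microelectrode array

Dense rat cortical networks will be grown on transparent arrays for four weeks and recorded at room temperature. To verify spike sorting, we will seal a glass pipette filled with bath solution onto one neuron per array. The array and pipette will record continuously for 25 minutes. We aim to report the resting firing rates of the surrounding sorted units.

Rates taken from the start of these files could overstate resting activity. Approaching and sealing mechanically launches a calcium wave that leaves responding neighbors more excitable for minutes, whichever instrument records them. Bath solution in the pipette offers no protection, and input resistance would reveal nothing.

We will therefore begin both array and cell-attached analysis 10 minutes after the latest seal or failed approach, using the same delay for every culture. Because recovery timing is only roughly known, we will confirm that minute-by-minute rates have leveled off by then.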